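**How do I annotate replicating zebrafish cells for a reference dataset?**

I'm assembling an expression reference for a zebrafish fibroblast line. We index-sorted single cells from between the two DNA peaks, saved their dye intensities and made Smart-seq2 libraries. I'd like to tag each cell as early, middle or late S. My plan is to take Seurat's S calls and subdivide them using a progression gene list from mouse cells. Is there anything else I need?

**Best answer:** Use your saved dye intensities for provisional tags, because both steps in your plan are risky.

Seurat labels anything with two negative scores as G1. In a pure S-phase sample unlike the human tumors behind its lists, that can be over half the cells. Late S can also be called G2/M, leaving you a small, mostly early subset. The mouse list may not help, since progression markers can differ greatly between systems.

For a proper reference, collect another batch with G1 controls and separate each cell's chromatin from its RNA using carboxylic acid magnetic beads. Sequence both, aiming for four million DNA reads per cell. Normalize 40–80 kb bins to the controls and classify them with a two-state hidden Markov model. The percentage of usable bins replicated gives each cell's position. Among cells at 10–90%, select markers by fitting generalized additive models of log expression against position, then build a diffusion map from them.

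This hasn't been established in zebrafish, so check that the ordering of your original cells follows their dye intensities.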